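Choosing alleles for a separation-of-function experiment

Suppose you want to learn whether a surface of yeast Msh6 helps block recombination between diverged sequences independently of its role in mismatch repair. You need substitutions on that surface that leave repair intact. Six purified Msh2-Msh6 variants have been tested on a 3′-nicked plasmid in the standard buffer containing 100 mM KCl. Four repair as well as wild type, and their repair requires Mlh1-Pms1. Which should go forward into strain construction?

Retest all four before choosing. At 100 mM KCl, a severe defect in activating Mlh1-Pms1 can be invisible, even when repair needs that endonuclease. Such an allele would spoil the intended separation. Assay repair and direct nicking beside wild type at both 100 and 140 mM total KCl, counting salt from protein stocks. If wild type weakens, use the highest concentration it tolerates. For each condition, calculate (variant − background)/(wild type − background), and favor variants that stay near one. Evidence for 140 mM is limited, so confirm repair in cells before interpreting recombination.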